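A hasty reader, finding no antibiotic gene cluster in a deeply sequenced, GC-rich bacterium, would declare the cluster absent. Yet assemblies founded on short reads can omit it, probably because that region is poorly represented from the outset. Assembling long reads independently can bring it back.

The general point is that a method with uneven recovery cannot reveal its own omissions. That takes a second method with different requirements.

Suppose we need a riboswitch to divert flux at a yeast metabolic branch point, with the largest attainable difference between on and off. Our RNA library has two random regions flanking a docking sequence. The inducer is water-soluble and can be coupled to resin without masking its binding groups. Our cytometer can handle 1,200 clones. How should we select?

The natural choice is Capture-SELEX, since release from a capture oligonucleotide rewards structural change. But it founds everything on hybridisation, as the assembly founds everything on short reads. Aptamers that enclose the docking sequence in their fold go missing like the cluster, and the best remaining switch may understate what the library offers.

On limited evidence, those losses can include the strongest regulator. A ligand column is our independent method, but it retains binders whether or not they switch, so its pools need a patient search.

1. Divide the library into separate capture and column arms.
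2. Run about seven capture rounds with 100 µM ligand, and ten column rounds with 500 µM elution.
3. Clone capture rounds five and seven, and column rounds six, eight and ten.
4. Measure about 100 clones from each.
5. When capture hits repeat, search the late column pools for rare outliers, even where the median shows no regulation.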